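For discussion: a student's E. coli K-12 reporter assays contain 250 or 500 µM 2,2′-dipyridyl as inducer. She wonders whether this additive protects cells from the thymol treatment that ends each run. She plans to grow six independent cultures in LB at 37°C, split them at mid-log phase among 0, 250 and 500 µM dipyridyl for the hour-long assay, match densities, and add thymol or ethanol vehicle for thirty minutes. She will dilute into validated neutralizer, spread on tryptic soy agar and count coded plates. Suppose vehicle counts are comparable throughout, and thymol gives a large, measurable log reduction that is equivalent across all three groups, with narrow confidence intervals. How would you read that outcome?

Dipyridyl does more than induce a reporter, so I can see why she asks. It enters cells and chelates ferrous iron, which could suppress oxidative damage, and it can activate Rob, which promotes efflux. Either might protect against thymol. However, these are routes to the very effect she is measuring, so they do not undermine the comparison.

Iron restriction can also slow growth, leaving fewer cells to soak up a hydrophobic compound. Matching densities deals with that, while comparable vehicle counts argue against dipyridyl itself reducing viability or plating efficiency. Ethanol perturbs membranes, and LB components or plastic may take up some thymol, but those conditions are shared across groups, and the large kill shows that plenty remained active.

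Next I wonder whether recovery could erase a real difference. Thymol carried onto the plates could continue killing, but dilution into validated neutralizer addresses this. Tryptic soy agar restores iron, so injured cells might suffer iron-dependent damage after the chelator is diluted away. That would matter for a claim that thymol kills independently of iron. Her question, though, is whether dipyridyl as used in the assay leaves more recoverable survivors, and this plating measures exactly that.

Could the assay simply be unable to show protection? Survivors remain countable, so the groups are not pinned at a detection floor, and narrow intervals around equivalent reductions leave little room for a substantial benefit. Both working concentrations are tested for the actual assay duration.

I would read this as good evidence that an hour in 250 or 500 µM dipyridyl gives no meaningful protection against this thymol treatment in her strain and conditions, without drawing conclusions about the killing mechanism. I am fairly confident that the risk of hidden protection is small, and she should go ahead as planned.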